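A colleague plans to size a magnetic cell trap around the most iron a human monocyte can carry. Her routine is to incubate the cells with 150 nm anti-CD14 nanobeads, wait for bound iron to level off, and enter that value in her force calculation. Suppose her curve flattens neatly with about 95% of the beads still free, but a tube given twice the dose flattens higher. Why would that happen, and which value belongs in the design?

Neither value is ready to use, because a plateau that rises with dose is not capacity. With one such bead product, a single incubation can stall at a third to a half of the attainable load despite plentiful free beads. The reason is unsettled. Perhaps a minority of good binders runs out, or perhaps crowding slows binding sharply. She should pellet the cells and incubate with fresh beads repeatedly, running antigen-negative cells alongside, although this isn't proven better than one incubation matched for total dose and time. Size the trap from the load at which specific binding stops rising.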